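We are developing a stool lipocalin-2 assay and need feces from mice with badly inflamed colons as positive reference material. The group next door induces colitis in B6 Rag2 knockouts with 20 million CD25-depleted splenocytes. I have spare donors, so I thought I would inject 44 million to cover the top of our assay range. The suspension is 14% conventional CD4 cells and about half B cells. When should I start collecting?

Inflamed samples come from recipients that fail to rebuild regulatory T cells. Your dose supplies about 6 million conventional CD4 cells (44 million × 0.14), enough to restore regulation alongside B cells and the CD25−Foxp3+ cells that survive depletion. Your positive controls could therefore be healthy. Stain for these subsets and aim for 3 million conventional cells, about 21 million splenocytes. The threshold is uncertain, so pilot anything higher beside that dose. Collect stool through day 28, then confirm colitis histologically before labeling any sample positive.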